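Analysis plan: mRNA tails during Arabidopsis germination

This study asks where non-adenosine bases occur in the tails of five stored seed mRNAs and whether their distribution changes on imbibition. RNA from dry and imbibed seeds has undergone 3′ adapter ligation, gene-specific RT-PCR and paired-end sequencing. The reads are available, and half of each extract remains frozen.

Conclusions about composition will require agreement between different library preparations. Ligation-PCR amplicons can exaggerate uridine at the start of the tail, and neither greater depth nor reprocessing can exclude that possibility.

1. We will merge read pairs, verify UTR boundaries against the genome and extract the bases preceding the adapter. Uridine frequency at a position will be its count divided by the number of tails reaching it.
2. We will make ribodepleted RNA-seq libraries from the frozen extracts, aiming for at least a few dozen junction reads per transcript and condition. This will expose gross discrepancies, although subtle changes will need more reads.
3. We will compare the presence, frequency and location of non-A bases separately, giving counts for each method. Positions beyond the RNA-seq coverage will remain unconfirmed.
4. We will interpret only concordant features. All others will be labeled as possibly technical amplicon observations, with no mechanism attached.

Evidence for this bias is limited, and its size in seeds cannot be assumed. We will therefore apply no correction factor and rely on our own comparison.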